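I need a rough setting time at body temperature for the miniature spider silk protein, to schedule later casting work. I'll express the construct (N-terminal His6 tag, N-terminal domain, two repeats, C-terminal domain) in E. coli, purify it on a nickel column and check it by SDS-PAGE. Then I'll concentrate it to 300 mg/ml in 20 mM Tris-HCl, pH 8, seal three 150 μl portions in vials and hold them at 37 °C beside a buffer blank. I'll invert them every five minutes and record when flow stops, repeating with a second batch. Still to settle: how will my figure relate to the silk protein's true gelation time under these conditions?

My first thought is that inversion detects when a network can hold its own weight, which comes a little after it first spans the sample. At 300 mg/ml I expect stiffness to build quickly, so that gap should be small for scheduling purposes. Warming 150 μl adds roughly a minute or two in a bath or block, and five-minute checks add up to five more.

Could the His6 tag and leached nickel crosslink the protein? It is at roughly 9 mM, so trace nickel remaining after exchange into Tris could bridge very few molecules. The tag is also largely uncharged at pH 8, and I'll be casting the same construct.

I also wonder about shear, since silk proteins respond to it. But an occasional gentle tilt is far milder than spinning, and should matter little beside heat-driven assembly.

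So my figure should be a fair estimate of the true gelation time, probably a few minutes late, and good enough for scheduling. I'll keep the stock cold, confirm that it flows at the start, and record the interval between the last flowing and first set observations. If it has already set at the first check, I'll report under five minutes. Larger casts will need extra warming time.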